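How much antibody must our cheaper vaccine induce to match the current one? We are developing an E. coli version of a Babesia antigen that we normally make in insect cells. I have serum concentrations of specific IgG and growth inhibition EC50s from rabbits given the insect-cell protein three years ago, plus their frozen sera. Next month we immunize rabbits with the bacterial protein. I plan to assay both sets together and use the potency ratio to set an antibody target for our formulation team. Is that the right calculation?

Your target is the comparator's specific IgG concentration multiplied by the EC50 ratio, new over comparator. Any bias in that ratio passes straight into the target, so you need to immunize a fresh insect-cell group too.

Rabbit cohorts given an identical vaccine can differ two- to threefold in potency per microgram. Assaying old sera alongside leaves that difference intact, so your team could aim at triple the necessary level, or a third of it. The evidence is narrow, and matching breed and schedule is not a proven remedy.

1. Randomize one batch among both vaccines and negative controls. Repeat the comparator's original regimen, using one facility, one period and equal intervals from last dose to bleed.

2. Choose n rabbits per group so that t × s × √(2/n) is well below the log of your prespecified equivalence margin. Here s is the between-animal standard deviation of log EC50, and t is Student's critical value.

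3. Quantify all samples together against the same tag-free antigen. Convert ELISA units to mass by regression against affinity-purified specific IgG.

4. Titrate each rabbit's purified IgG, balancing groups across plates. Include individual archived samples as a separate group.

5. Multiply each well's total IgG by that animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per rabbit. Report a lower bound if inhibition never approaches 50%.

6. Calculate the geometric mean EC50 ratio and its confidence interval from the concurrent groups only. Multiply by the fresh comparator's geometric mean serum concentration of specific IgG, carrying the uncertainty in both into the target.

7. Check the archive against its original results for drift or storage damage. If they agree, a gap between archive and fresh comparator suggests a cohort or lot effect.

If you cannot add the comparator group, label the target exploratory.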